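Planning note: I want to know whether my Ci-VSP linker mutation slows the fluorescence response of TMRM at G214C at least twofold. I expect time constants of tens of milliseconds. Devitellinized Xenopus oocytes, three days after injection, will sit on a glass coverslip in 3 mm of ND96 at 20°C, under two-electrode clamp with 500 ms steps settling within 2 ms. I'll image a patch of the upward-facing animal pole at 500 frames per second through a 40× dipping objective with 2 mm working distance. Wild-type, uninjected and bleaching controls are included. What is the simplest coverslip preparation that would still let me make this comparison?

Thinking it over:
The coverslip only has to keep the oocyte intact and still, so I need to decide whether bare glass can manage that. With the vitelline envelope removed, the plasma membrane sticks readily to clean glass. That same stripping leaves the cell fragile, and dragging it after contact could tear it, but once it settles I have an anchor for free. The two electrodes steady it further. Polylysine would add grip that I have no evident use for.

Could residual movement distort the kinetics anyway? Slow settling or drift would contribute little during a 500 ms step, and I'm averaging over a patch of membrane to find a twofold change. With frames every 2 ms and the clamp settling equally fast, responses lasting tens of milliseconds are well resolved. I also wonder whether contact with glass could perturb the protein or add background from adsorbed dye. Both would happen underneath, about a millimetre from the imaged surface, behind an opaque cell and its pigment. Neither passivation nor special optical cleaning would improve my signal, and coverslip thickness is irrelevant because I never image through it.

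The dipping objective deserves a moment, since it touches the bath as well as collecting light. An oocyte a little over a millimetre tall, plus 2 mm of working distance, puts the front lens at or just above the nominal 3 mm surface. That is close, but a stripped oocyte slumps somewhat, and a wetted lens holds a meniscus over such a small gap. The cell itself remains under nearly 2 mm of saline, safely away from both the lens and the air interface that could rupture it. No coating would alter that geometry usefully.

I'll use a plain, clean, uncoated coverslip and let each oocyte settle, submerged, in the position where I intend to record it. I'm quite sure that this is enough to tell whether the mutant responds at least twice as slowly.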